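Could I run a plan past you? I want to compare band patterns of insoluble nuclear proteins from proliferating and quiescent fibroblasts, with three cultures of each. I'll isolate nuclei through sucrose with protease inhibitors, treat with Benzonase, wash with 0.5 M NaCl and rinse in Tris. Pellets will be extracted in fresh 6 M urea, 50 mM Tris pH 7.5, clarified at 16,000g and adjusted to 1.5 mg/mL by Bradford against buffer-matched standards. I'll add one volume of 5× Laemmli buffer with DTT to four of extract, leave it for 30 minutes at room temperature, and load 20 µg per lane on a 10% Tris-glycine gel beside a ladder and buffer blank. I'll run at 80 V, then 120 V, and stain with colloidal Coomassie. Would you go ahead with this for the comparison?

What appears on this gel will be the nuclear protein that resists nuclease and salt but then dissolves in urea. Benzonase releases material held by nucleic acids, and 0.5 M NaCl removes many loosely bound proteins. Those losses are intended, since they define the insoluble fraction. The Tris rinse removes residual salt that might distort lanes, and protease inhibitors limit breakdown during isolation.

Some material will remain in the 16,000g pellet, and its amount could differ between growth states. However, 6 M urea dissolves much of the lamina and associated protein, while the most resistant residue is likely to include crosslinked material and extracellular matrix. This limits the comparison to extractable proteins, as is usual for such a fractionation, without making it misleading.

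Urea can form cyanate and carbamylate proteins, especially when old or heated. Here it is fresh and the samples stay at room temperature. Omitting boiling is reasonable because the proteins are already unfolded, and thirty minutes with SDS and DTT should complete their preparation. There is also no guanidinium or added potassium to precipitate the detergent.

Measurement and loading are consistent. Bradford tolerates urea with matched standards and is performed before SDS is added. Mixing four volumes of extract with one of buffer gives 1× Laemmli and 1.2 mg/mL protein, so 20 µg occupies about 17 µL, which fits a standard well and suits colloidal Coomassie. Equal protein loading shows relative composition rather than amount per cell, which is appropriate for comparing patterns. Any remaining histones will run near the dye front on a 10% gel, but lamins and most larger proteins will resolve, and small proteins are not a stated target.

Going ahead as planned is the sensible choice, with fairly high confidence. There is little risk that these steps would create or conceal a major difference among the abundant proteins this extraction and gel are suited to display.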